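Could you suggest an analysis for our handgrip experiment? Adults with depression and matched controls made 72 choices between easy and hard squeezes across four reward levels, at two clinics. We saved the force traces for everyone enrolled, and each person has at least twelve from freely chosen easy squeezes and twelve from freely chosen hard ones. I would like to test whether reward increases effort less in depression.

The usual mixed model suits your data. These comparisons can go wrong when some participants choose hard on every trial and are concentrated among patients. That can make patients seem more willing at low reward and obscure a high-reward deficit in the others. Reports of the imbalance are inconsistent, so it needs checking in each sample. Your force traces settle it, because everyone chose each option at least twelve times. There is nobody to exclude on those grounds.

Go ahead as follows:

1. Plot individual choices against reward as an ordinary data check.
2. Fit a mixed logistic regression to the full sample, with group, reward, their interaction, age, sex and clinic, plus participant intercepts and reward slopes.
3. Report the group difference and its confidence interval at all four rewards.
4. Compare the groups on the rise from lowest to highest reward, again with an interval. This answers your question directly.

Mention in the paper that neither group contained always-hard or always-easy responders, and interpret the contrasts as you normally would.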